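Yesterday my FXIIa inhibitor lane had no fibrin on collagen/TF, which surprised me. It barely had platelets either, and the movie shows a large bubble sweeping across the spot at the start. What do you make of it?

The bubble is almost certainly responsible, so I'd exclude that lane and repeat it. A passing air interface can strip off platelets and damage the collagen/TF coating, leaving little to start a thrombus. FXIIa inhibition should largely spare initial platelet adhesion to collagen, and TF would normally still drive some fibrin, so this run tells you nothing about the compound.

Repeat on a freshly coated spot alongside a vehicle lane from the same donor. Warm and degas the buffer, prime until all the air is out, and join connections liquid to liquid. If you pull blood through, check for loose fittings and keep the inlet submerged. Watching the spot during a minute of buffer flow lets you catch trouble before committing blood.

If a bubble-free inhibitor lane also lacks both platelets and fibrin while the vehicle looks normal, swap lane positions to check the coating, then run a PT and a platelet aggregation test with the compound to look for off-target effects. Less fibrin with normal platelets can be on-target even on collagen/TF at arterial shear, though that varies between setups, so check whether corn trypsin inhibitor does the same.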